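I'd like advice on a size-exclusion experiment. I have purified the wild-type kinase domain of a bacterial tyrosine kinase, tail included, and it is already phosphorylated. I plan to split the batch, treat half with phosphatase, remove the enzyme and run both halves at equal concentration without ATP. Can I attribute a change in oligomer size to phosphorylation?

Yes. Trouble arises when phenylalanine stands in for unphosphorylated tyrosine, as with certain Vibrio cholerae VpsO tail mutants that shift polysaccharide output opposite to a dead kinase. Both of your samples retain every tyrosine, so treatment gives you the real unphosphorylated residue.

Put the untreated half through the same incubation and cleanup. Confirm phosphate removal by phosphotyrosine blot, check on a gel that the protein is intact, and repeat with independent preparations. Go ahead with the paired runs, and read a reproducible shift as an effect of phosphorylation.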